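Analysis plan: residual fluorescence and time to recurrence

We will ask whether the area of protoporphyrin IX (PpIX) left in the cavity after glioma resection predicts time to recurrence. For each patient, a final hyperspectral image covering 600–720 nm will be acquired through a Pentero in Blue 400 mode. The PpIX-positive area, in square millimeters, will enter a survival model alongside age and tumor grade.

A hastily computed area could reflect bleeding and background shape as well as residual PpIX, distorting its association with recurrence. This microscope's background can rise with wavelength, so a falling-only fit would probably undercount faint tissue. A fixed concentration cutoff would ignore how sharply blood raises the detection limit.

We will therefore fit PpIX, photoproducts and a linear background whose slope may take either sign. Each pixel's covariance, s²(AᵀA)⁻¹, from its residual variance and the design matrix, will give a 99.99% confidence half-width. Pixels whose PpIX coefficient exceeds that half-width will be summed and entered as detected area.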